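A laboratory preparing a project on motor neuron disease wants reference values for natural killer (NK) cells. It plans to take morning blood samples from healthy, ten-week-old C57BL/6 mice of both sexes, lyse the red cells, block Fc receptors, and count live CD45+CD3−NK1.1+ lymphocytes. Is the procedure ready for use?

Identity here rests on one positive marker, which can inflate a count when unfamiliar cell types or states share it. In symptomatic SOD1-G93A spinal cord, for example, microglia and macrophages can be NK1.1-positive, although the evidence is mixed and should be checked by those sampling that tissue.

The risk arises when a marker is taken beyond the setting in which it was established. Healthy C57BL/6 blood lies well within that setting: the strain expresses NK1.1, and this gate is the textbook definition of its circulating NK cells. The laboratory should proceed as written, gating single live lymphocytes and reporting the CD3−NK1.1+ percentage for each mouse.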